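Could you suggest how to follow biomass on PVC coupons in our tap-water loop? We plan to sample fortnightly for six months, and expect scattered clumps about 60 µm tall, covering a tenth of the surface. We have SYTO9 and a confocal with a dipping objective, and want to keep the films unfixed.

With clumps, a dye has to travel through material to reach most of the cells. Whatever an agent fails to reach gives no response. In antibiotic screens, luminous bacteria set in agar can keep glowing around a good producer, probably because its antibiotic diffuses poorly.

Your clumps may likewise light up only as shells, probably for lack of dye inside. Even in films this thin and sparse, confocal biovolume can stay flat while cells multiply four- to tenfold, so you would report a false plateau.

At every sampling, inspect XZ and YZ sections through the biggest clumps. Image only half of each coupon. Sonicate the rest for about three minutes in filtered, dechlorinated water, scrape, rinse and pool, then measure cell counts and intracellular ATP. If cores are dark, take your trend from those measurements.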